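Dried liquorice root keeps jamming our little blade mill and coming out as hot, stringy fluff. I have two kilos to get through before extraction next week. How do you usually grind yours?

Liquorice is best cut short across the grain and then put through a cutting mill, because its long fibres wrap around small blades. For two kilos, I'd borrow one from a pharmacognosy, soil or animal feed lab.

1. Cut the roots into pieces of about 1 cm with secateurs or loppers, splitting thick ones with a mallet.
2. Dry them at 40 °C overnight, or until brittle, since even slight moisture makes them leathery.
3. Feed them slowly through a 4 to 6 mm screen, then a 1 to 2 mm one. That's fine enough for maceration or percolation, and finer powder clogs filters.
4. Mix all the fibre and powder back together, as they differ in composition.

If you're stuck with the blade mill, cut and dry the same way, fill it only a third full and pulse for 5 to 10 seconds, letting it cool between batches. Sieve and regrind just the coarse pieces. Dry ice helps if the mill is rated for it and vented, but never seal it in. Some fluff is fine and will extract well, though I'd discard anything scorched.

Wear eye protection and a dust mask, and time a 100 g trial first. If it's painfully slow and provenance isn't essential, buy authenticated root already cut and sifted.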